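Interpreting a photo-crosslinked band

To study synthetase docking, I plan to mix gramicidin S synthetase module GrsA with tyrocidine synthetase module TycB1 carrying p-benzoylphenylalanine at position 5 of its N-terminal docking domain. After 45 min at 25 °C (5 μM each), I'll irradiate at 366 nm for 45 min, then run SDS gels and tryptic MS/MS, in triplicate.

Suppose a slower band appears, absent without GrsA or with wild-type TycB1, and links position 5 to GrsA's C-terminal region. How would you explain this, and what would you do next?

I start from the chemistry: excited benzoylphenylalanine inserts into C–H bonds within a few ångströms of its carbonyl. The band needs both the probe and GrsA, and MS/MS identifies a link between the two proteins, so I needn't rely on gel mobility to say what has joined. GrsA's C-terminus is also where its donor communication domain lies, which is the expected partner for TycB1's N-terminal docking domain.

I do wonder whether modules from different synthetases could dock in an abnormal way. For that to mislead, this pair would need an interface substantially different from the natural one. But GrsA closely resembles TycA, TycB1's usual partner, and both hand D-phenylalanine to a proline-activating module. GrsA and TycB1 are an established functional pair, producing the D-Phe-Pro diketopiperazine. Fine contacts may differ, but an unrelated docking mode is unlikely.

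Could 45 minutes of irradiation trap chance collisions, perhaps with a flexible tail? Benzophenone can be excited repeatedly, and it favours methionine, so it can accumulate minor contacts and bias which residue is captured. At 5 μM, though, random encounters should be inefficient, and I would expect them to give scattered sites. A distinct band mapping to the predicted docking region is much better explained by binding.

My reading is that the modules dock through their communication domains, bringing TycB1 position 5 close to GrsA's C-terminal region, and that irradiation traps this complex. Next I would confirm that the substituted TycB1 still makes diketopiperazine with GrsA, then test whether deleting GrsA's terminal docking segment or adding excess wild-type TycB1 reduces the crosslink. After that, I would move the probe through neighbouring positions and place it reciprocally in GrsA, mapping each link to work out the orientation of the interface. Repeating the key positions with TycA would show how far the details carry over to the natural pair.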